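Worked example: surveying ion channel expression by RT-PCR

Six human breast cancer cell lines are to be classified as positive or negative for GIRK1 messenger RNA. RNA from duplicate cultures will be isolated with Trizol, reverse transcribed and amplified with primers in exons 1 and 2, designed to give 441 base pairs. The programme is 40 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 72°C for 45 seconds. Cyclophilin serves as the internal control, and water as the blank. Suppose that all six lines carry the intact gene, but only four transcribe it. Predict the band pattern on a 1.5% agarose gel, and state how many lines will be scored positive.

The obvious prediction is that the four transcribing lines give a 441 base pair band in both duplicates and the other two give none. Cyclophilin should appear in all six, and the water lane should be empty.

What could undo this is genomic DNA. Trizol preparations often carry a little, no DNase step is specified, and 40 cycles can detect a handful of template copies. Since all six lines carry the gene, could all six appear positive?

For that to happen, the gene would have to yield a product that could be mistaken for the one from the message. Here the primers sit in different exons, so they are 441 base pairs apart only after splicing. In genomic DNA they are also separated by an intron several kilobases long. A 45 second extension with ordinary Taq copies roughly a kilobase, so the genomic product will not accumulate appreciably. Even if some formed, it would run near the top of a 1.5% gel, far from the expected band. Carried-over DNA therefore cannot turn either silent line into a positive.

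The first prediction holds. The GIRK1 band will run between the 400 and 500 base pair markers in eight of the twelve culture samples, with cyclophilin in all twelve and neither product in the blank. **Four lines will be scored positive and two negative.**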